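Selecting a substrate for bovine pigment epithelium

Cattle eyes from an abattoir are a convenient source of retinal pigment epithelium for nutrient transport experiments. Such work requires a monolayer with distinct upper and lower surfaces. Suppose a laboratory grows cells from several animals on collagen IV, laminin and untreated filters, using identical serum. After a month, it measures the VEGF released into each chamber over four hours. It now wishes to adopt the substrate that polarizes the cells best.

A quick ranking by basal:apical VEGF could select the untreated filter and discard perfectly good coatings. Although this epithelium secretes VEGF mainly basally, brief collections from coated filters can show no bias, or an apical one, even when membrane proteins are correctly sorted.

The ranking should rest on that sorting, and bestrophin-1 (BEST1) is a suitable basolateral marker. Fix the filters in 4% paraformaldehyde for 30 minutes, keeping a piece for ZO-1 and actin. Pass the rest through 10% and 20% sucrose for 30 minutes each, then 30% overnight at 4 °C. Cut 10 µm frozen cross-sections, label BEST1 and nuclei, and calculate:

Polarity index = basolateral fluorescence per unit signal area ÷ apical fluorescence per unit signal area.

Correctly oriented cells score above one. Adopt the substrate with the highest mean across animals, provided its junctions are continuous and mesenchymal cells are few. When its lead lies within the variation between animals, let resistance, morphology and culture success decide. VEGF can corroborate this choice but cannot overturn it alone. Because this guidance derives from porcine cells, confirm the order in a fresh bovine preparation.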